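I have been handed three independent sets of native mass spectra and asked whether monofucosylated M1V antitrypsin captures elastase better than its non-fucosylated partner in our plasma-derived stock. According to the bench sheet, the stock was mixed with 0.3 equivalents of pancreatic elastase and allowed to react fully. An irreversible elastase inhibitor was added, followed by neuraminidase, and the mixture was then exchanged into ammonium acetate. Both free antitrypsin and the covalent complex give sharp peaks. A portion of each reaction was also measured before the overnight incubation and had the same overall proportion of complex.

The neuraminidase makes me pause, because it can change the thing being measured. Core fucose seems to help M1V through the sialylated tips of its glycan. If those tips are removed before elastase arrives, the fucose remains but its advantage disappears, and the result says little about the original stock.

Here, though, elastase went in first. The glycoforms competed with their sialic acids in place, the winners were trapped covalently, and any remaining protease was blocked. The overall proportion of complex also held steady through the incubation. Digestion only simplified the record of a finished reaction, so I can analyze these spectra in the ordinary way.

First, I will confirm that desialylation is complete in both the free protein and the complex. A leftover sialic acid adds 291 Da and could pass for two fucoses at 292 Da.

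Second, I will assign the M1V peaks and pair those that differ by just one fucose, 146 Da, keeping the branching the same within each pair. I will look for adducts that overlap either member.

Third, I will integrate the peaks consistently across the spectra and calculate R = complex intensity/free inhibitor intensity for each glycoform.

Fourth, I will calculate F = R(monofucosylated)/R(non-fucosylated) within each experiment and report the mean and uncertainty across all three. A value clearly above one will mean that the monofucosylated form was favored. I would have no reason to blame such a value on incomplete digestion, since the advantage would have been locked in beforehand.

My report will give the order of additions and note that each peak pools molecules that originally carried different numbers of sialic acids. I will describe F as a relative measure of complex formation, since it is not an equilibrium constant. These data answer the question, and I do not need to request new reactions.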